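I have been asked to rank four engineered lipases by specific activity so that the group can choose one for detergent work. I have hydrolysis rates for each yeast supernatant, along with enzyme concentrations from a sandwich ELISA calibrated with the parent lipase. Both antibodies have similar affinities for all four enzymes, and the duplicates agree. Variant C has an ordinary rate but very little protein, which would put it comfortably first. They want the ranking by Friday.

A sandwich signal depends on how well the detector binds protein that is already captured, and affinities measured one antibody at a time never test that. If C gives a quarter of the parent's signal per nanogram, I will credit it with four times its true specific activity. Capture might alter a distant epitope, although that mechanism is unproven. Good duplicates and linear dilutions would both survive such an error.

So my denominators come first. I need a little of each lipase, purified from the same yeast process and quantified by A280. I will dilute them alongside the parent on one plate in blank supernatant, fit four-parameter logistic curves and check parallelism. For each, r = concentration read against the parent / known concentration.

Then I will read each supernatant against its own variant, checking spike recovery at about five levels over several days. I can rescue the old concentrations as reading / r only where r holds across dilutions.

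If purification cannot happen by Friday, I will use stained-gel densitometry for a provisional ranking. C has not won yet.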